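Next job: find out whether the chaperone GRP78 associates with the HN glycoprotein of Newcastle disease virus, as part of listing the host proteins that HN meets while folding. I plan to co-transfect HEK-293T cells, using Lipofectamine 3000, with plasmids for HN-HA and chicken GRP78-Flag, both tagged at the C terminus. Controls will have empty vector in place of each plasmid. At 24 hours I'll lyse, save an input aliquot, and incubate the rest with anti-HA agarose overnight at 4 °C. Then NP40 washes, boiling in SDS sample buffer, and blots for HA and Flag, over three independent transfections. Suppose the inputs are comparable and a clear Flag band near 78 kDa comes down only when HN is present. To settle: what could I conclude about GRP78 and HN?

I begin with where the two proteins are made. GRP78 enters the endoplasmic reticulum through its N-terminal signal peptide, while HN is a type II membrane protein whose large C-terminal domain folds in the same lumen. Both tags survive processing, and the proteins have a natural place to meet.

My first concern is whether tagging or overexpression could manufacture the association. A Flag tag after the KDEL sequence would impair retrieval and let some GRP78 escape towards the medium. However, every molecule still starts in the reticulum with its substrate-binding domain intact, so leakage would mainly reduce the signal. Overexpression could increase the amount bound, but native GRP78 is already among the most abundant proteins there and routinely binds folding glycoproteins. For the result to be misleading, the native chaperone would have to ignore a large, disulphide-bonded protein that its tagged copy binds clearly, which seems unlikely.

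Next I follow the proteins into the lysate, where they could pair up during the overnight incubation. That could add some signal, but they already shared a compartment at far higher concentrations, and dilution and cold work against new binding. Mixing lysates from separately transfected cells would test this if needed.

Finally, I ask whether the band could come from sticking to the beads or from HN itself, which runs at a similar size. The control lacking HN addresses the first possibility, and the control lacking GRP78-Flag addresses the second.

I would conclude that chicken GRP78 associates with HN in these cells, and I would add it to the list as a likely folding chaperone. The pull-down does not establish direct contact, the fraction of HN bound, or a requirement for GRP78 during infection, but the question of association is reasonably answered.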